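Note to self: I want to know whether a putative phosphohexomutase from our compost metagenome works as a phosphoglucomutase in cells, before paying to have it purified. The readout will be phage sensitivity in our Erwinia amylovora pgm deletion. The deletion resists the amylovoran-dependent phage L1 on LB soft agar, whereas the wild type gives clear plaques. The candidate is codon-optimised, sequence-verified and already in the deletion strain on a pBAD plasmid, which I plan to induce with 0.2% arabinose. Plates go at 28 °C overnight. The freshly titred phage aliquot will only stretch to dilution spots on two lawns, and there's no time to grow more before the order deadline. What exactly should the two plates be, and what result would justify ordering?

With only two lawns, the comparison has to separate the effect of your gene from everything else on the plate. The logic of the readout is sound, since phosphoglucomutase supplies glucose 1-phosphate for the sugar nucleotides that build amylovoran, and restoring that supply should restore the phage's receptor.

Could the medium bypass the deletion? Galactose could feed those sugar nucleotides directly, but your deletion already resists L1 on LB. Arabinose, if metabolised, enters through the pentose phosphate pathway and still needs the mutase to reach glucose 1-phosphate. I wouldn't expect rescue from it, and putting it in both plates covers that anyway.

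A wild-type lawn is tempting, but you know it plaques and the aliquot is freshly titred, so it would add little. An uninduced candidate lawn is a weaker comparison than it looks, because a little leaky expression could supply enough enzyme to make both lawns sensitive. The deletion without the gene is the better use of that plate.

The candidate might mainly be a phosphomannomutase, but if it restores the receptor, it is probably doing enough of the glucose reaction to answer your question. More misleading would be clearing under the strongest spot, which can happen without phage multiplication. Individual plaques at higher dilutions get around that.

So plate the deletion carrying the candidate alongside the deletion carrying empty pBAD, both on LB with the same antibiotic and 0.2% arabinose in the top and bottom agar. Grow both cultures with arabinose beforehand so that capsule has time to form, spot the same tenfold series down to a few expected plaques, and incubate at 28 °C. Order if the candidate gives discrete plaques, ideally within about a hundredfold of the known titre, while the empty vector gives none on a healthy lawn. I would be quite confident that this means phosphoglucomutase activity in cells. Two resistant lawns would not justify ordering, although poor expression or folding could explain that result.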